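To locate the cell bodies that supply a sea slug nerve, physiologists tie the nerve and later stain it for a peptide. After the single day suggested by transport rates, nothing may have changed. By the third day, staining fades on the side cut off from them, probably as the axons decay.

Brain slices used to test protection against prions also demand patience. Normal mouse tissue loses neurons many weeks later than tissue that overproduces prion protein, so a timetable adapted from the latter finds no injury. The biology differs, but each early inspection mistakes "not yet" for "never".

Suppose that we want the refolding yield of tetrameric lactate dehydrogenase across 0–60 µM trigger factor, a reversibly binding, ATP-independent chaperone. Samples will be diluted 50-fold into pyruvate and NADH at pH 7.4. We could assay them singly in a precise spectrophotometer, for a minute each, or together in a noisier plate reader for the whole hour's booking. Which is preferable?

The first option gives every sample only the time that a ready one needs. Anything slow to start is then marked down, however precisely it is measured.

That minute may be our one-day nerve or our prematurely harvested slice. Subunits of another tetramer, GAPDH, can be nearly folded on trigger factor, yet rebinding delays their assembly for ten minutes or more at high chaperone concentrations. If lactate dehydrogenase behaves similarly, initial rates will increasingly understate yield along the series, mimicking inhibition of folding.

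Choose the plate reader, and test the suspicion by looking for a lag that lengthens with chaperone. Read every 10–15 seconds until well after the traces stop steepening. A single late observation, adequate for stained tissue, would blend lag and activity here. Check that NADH lasts, fit each well's steepest linear segment, and divide its blank-corrected slope by that of equal native enzyme.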